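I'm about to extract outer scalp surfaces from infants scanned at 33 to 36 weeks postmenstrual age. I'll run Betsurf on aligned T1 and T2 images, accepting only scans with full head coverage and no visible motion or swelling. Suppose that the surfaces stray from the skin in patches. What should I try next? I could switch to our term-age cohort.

Most people would suspect movement, but your selection already screens that out.

What remains is that two pictures share control of a single outline. A fit that listens to both a sharp signal and an indistinct one may be led astray by the latter. The scalp is less distinct on neonatal T2, which is probably why including it does harm. You could end up dismissing good preterm scans as too difficult.

Keep your cohort and drop the T2. Including it can nearly double Betsurf's average error and more than double the 95th percentile, and term infants suffer too. Betsurf on T1 alone can still miss badly in spots, so try automatic thresholding first: split the T1 intensities where between-class variance is greatest, fill the mask in three planes, and take its one-voxel boundary. Check this and T1-only Betsurf against hand tracings from your own scanner. Expect similar means, and keep the method with the smaller extreme errors.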